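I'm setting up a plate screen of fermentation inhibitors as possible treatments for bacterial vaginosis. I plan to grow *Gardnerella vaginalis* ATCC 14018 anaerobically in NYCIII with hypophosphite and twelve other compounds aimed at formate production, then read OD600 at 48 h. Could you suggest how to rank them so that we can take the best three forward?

Change the screening strain before ranking anything. ATCC 14018 is the type strain, but it releases no detectable formate in anaerobic broth. Hypophosphite, which blocks formate production, inhibits its growth less than that of the formate producer UPII 315-A. Your screen could therefore discard the very compounds you want.

1. Obtain UPII 315-A and grow triplicate untreated cultures in your screening medium, anaerobically at 37°C for 48 h.
2. Read OD600 and assay the supernatants enzymatically for formate, subtracting uninoculated medium. Proceed once you have good growth and clear secretion.
3. Run a dilution series of each compound, expressing growth relative to the vehicle control.
4. Measure formate in those wells too, and interpret it alongside OD600, since fewer cells will also make less.
5. Before adding another isolate to the panel, put it through steps 1 and 2 next to UPII 315-A, so you know whether it has the activity you are targeting.

Choose your three leads from the UPII 315-A dose responses, and report their potency under that strain's name.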